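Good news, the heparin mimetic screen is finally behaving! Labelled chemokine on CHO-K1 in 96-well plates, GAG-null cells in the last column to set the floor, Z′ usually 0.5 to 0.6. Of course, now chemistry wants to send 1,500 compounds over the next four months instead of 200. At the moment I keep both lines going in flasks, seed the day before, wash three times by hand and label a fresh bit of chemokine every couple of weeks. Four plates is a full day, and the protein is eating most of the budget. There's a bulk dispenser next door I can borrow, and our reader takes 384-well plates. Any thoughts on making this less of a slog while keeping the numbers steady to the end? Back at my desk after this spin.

I'd move to 384-well plates with one batch of labelled chemokine and one bank of assay-ready frozen cells. At 320 compounds per plate, the whole library is five plates, or ten in duplicate, and 20 to 25 µL wells should cut protein per well about three- to fourfold.

Label enough for the screen, retests and dead volume, plus about 30%. Check it against your current material, confirm it survives a thaw, and store single-use aliquots at −80 °C. Freeze both lines in run-sized vials and test seeding straight from thaw, starting around 5,000 to 10,000 cells per well. If they need longer than overnight, seed fewer and allow two days. Before freezing the expanded GAG-null batch, check by flow that it's uniformly negative with the heparan sulfate antibody 10E4, since any positive cells can take over during expansion and raise your floor. If it's mixed, subclone and bank a negative clone.

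Borrow the dispenser for cells and washes, running it slowly and emptying plates by flicking and blotting. Add chemokine with a multichannel, though, as priming the tubing could swallow your savings. Try two washes against three while you're there.

Before committing, run control plates on two or three days, looking for edge effects and Z′ holding around 0.5 or better. Keep vehicle wells, GAG-null wells and a heparin curve on every plate, normalise per plate, and track the heparin IC50 for drift. Ask chemistry to deliver in plate-sized batches, too.

If 384 costs you too much Z′, stay in 96 with half-area plates, which still save about half the protein.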